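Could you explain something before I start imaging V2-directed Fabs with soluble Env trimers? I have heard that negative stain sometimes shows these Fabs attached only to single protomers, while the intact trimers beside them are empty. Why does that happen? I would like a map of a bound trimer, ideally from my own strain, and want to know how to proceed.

It does happen with some HIV-1 and SIV Envs. The likely reason for the empty trimers is that adjacent protomers obstruct the Fab when Env is closed. The bound protomers could have been loose beforehand or released by the Fab, and the picture alone won't tell you which.

What is certain is that some of these Fabs bind stabilized CH505.N156Q SOSIP intact. At low resolution those complexes match occluded-open Env, whose protomers swing outward while V1–V3 stays in its closed position. Nobody has separated the contributions of glycan loss, strain and stabilization. Here is how I would proceed.

1. Review neutralization. The macaque antibodies that behave this way are potent on tier 1 viruses and weak on several primary strains. N156 glycan loss can improve their potency up to roughly a hundredfold, though that may vary by strain. Don't extend this to canonical apex broadly neutralizing antibodies, which mostly need N156.
2. Obtain CH505.N156Q SOSIP with chimeric gp41, E64K and A316W as your default. Since your strain matters, also try N156Q in its stabilized trimer, keeping N160. That part is an experiment and may fail.
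3. Measure PGT145 binding before choosing a column. The CH505 construct purifies on it, whereas BG505 N156D SOSIP scarcely binds and has more non-native particles. If yours binds weakly but recognizes 2G12, consider 2G12 affinity. Follow either with size exclusion.
4. Make sure by EM that the trimers are intact.
5. Hold 10 µg of trimer and 36 µg of Fab in 100 µL at 22°C overnight, along with a tube lacking Fab.
6. Dilute both, give them 5 minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain.
7. Compare protomer counts and inspect class averages. A binding assay is no substitute, since loose protomers bind too.

If your mutant shows Fab on whole trimers, map it. Otherwise, make your map with CH505.N156Q.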